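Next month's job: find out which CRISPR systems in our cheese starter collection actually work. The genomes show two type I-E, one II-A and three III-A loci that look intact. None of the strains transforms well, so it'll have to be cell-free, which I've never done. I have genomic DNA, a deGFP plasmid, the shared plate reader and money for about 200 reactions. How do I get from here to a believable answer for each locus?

Express each locus in a commercial E. coli extract and compare deGFP output with targeting and nontargeting guides. Start cloning now, since that is the slow part.

Put each effector under a T7 promoter with a good ribosome binding site: the five Cascade genes for I-E, Cas9 for II-A, and Cas10, Csm2 through Csm6 and Cas6 for III-A. Make two targeting guides and one nontargeting guide per locus using its own repeats, adding tracrRNA for Cas9.

Predict PAMs from relatives and phage matches to native spacers, then target the reporter's promoter region, inserting sites if necessary. Type III guides must complement the mRNA, with a target flank that mismatches the crRNA tag. Aim them early in the transcript, since late sites may give no knockdown.

Use column-cleaned DNA in sealed 5 µL reactions, starting with 2 nM Cas plasmid, 1 nM guide plasmid and 0.2 nM T7 polymerase plasmid. For I-E and II-A, express for three hours, then add 0.5 nM reporter. For III-A, include the reporter from the start, since pre-expression can make at least some working Csm complexes look inactive. Read overnight, at 29°C for mesophiles or 37°C for thermophiles.

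Spend 30 reactions learning with SpyCas9 as a positive control, 110 on triplicates across two days, and 60 on blanks, controls and troubleshooting. Believe repeatable knockdown that disappears when the target is disrupted.

Cascade repression shows only binding, so add Cas3 with a target outside the reporter gene and promoter to test degradation. Retest negatives by plasmid interference in E. coli, and check native transcription of positives by RT-qPCR.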